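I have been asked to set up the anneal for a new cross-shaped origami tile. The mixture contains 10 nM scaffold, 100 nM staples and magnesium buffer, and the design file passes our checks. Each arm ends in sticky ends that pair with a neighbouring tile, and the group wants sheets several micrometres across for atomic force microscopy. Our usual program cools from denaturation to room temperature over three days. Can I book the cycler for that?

When would three days hurt? Folding can be over within hours, and finished structures left warm seem to collect into multimers. If I wanted clean monomers, I would locate the folding window by light scattering, anneal only there and chill quickly.

But these tiles have sticky ends because we want sheets. Association after folding is the product, and slow cooling gives wrongly joined tiles time to detach and rejoin. Chilling straight after folding would cut that growth short. I will book the usual three days and inspect the sheets by microscopy.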